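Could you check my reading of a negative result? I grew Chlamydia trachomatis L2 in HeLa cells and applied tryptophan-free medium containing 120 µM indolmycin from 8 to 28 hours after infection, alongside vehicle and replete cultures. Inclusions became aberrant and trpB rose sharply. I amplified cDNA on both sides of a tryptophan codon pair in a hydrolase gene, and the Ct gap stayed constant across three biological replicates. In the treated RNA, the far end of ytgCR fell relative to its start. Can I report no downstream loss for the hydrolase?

Yes, your reading holds. A flat result is doubtful when starvation rests on medium withdrawal alone, which can induce trpRBA and produce aberrant forms without causing polarity, the loss of downstream transcript. You blocked tryptophanyl-tRNA charging with indolmycin, and ytgCR shows that polarity within a gene occurred in these very samples. Go ahead with the ordinary analysis.

1. Confirm that both hydrolase primer pairs are 95–105% efficient.
2. Calculate the 3′:5′ ratio for each biological replicate as 2^(Ct5′ − Ct3′).
3. Compare log ratios from treated cultures with those from vehicle and replete cultures. Give confidence intervals so that readers can see how large a decrease remains possible.
4. Plot ytgCR beside the hydrolase, since it shows that the treatment was adequate.

Write that no polarity was detected across this region under indolmycin treatment that polarized ytgCR. That outcome is plausible, because consecutive tryptophan codons do not always cause polarity, even in severe starvation. Keep the claim to this strain and exposure. You do not need a harsher repeat to support it.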